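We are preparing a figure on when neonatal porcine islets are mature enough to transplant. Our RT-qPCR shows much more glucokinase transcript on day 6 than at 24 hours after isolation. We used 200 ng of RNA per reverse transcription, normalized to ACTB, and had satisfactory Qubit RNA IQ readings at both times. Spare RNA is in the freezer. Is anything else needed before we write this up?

Yes, thaw the spares and measure RNA integrity number (RIN) on a Bioanalyzer. Through day 1, assume these islets yield broken RNA, roughly RIN 2 to 3, unless proven otherwise. IQ can miss that damage, and ACTB may not compensate because transcripts decay at different rates. Your increase could therefore reflect poor early amplification. Keep the comparison only if both times have similar, adequate RIN, preferably 7 or higher. Otherwise, repeat from about day 3. Evidence against IQ is sparse, so also plot your scores against RIN and raw ACTB Ct.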